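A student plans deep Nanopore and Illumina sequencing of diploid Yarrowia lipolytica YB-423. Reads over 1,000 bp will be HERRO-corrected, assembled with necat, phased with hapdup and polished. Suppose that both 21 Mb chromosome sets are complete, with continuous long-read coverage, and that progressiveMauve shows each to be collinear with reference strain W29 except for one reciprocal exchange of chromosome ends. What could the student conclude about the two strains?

The first thing I would weigh is whether the assembler could have joined the wrong chromosome ends at a repeat. Seeing the exchange in both sets is less independent than it looks, because hapdup builds both haplotypes from the same necat assembly, so an initial misjoin could be inherited twice. However, a reciprocal exchange needs two complementary false junctions, and reads mapped back would normally be clipped at each. To escape notice, the junctions would have to sit in near-identical repeats longer than the reads can span. With deep, corrected Nanopore data and continuous coverage, that is unlikely. The same reasoning covers an exchange carried by only one homologue, since about half the reads would then break at the junctions, leaving a gap in one haplotype's support.

The other consideration is that W29 was assembled separately, so its errors would not cancel against yours, and a misjoin there would give the same Mauve picture. But chromosome-level W29 assemblies built with long reads are available, and collinearity everywhere else argues against a generally unreliable reference. Provided the student uses one of those, this is a small risk too.

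The student can therefore conclude that YB-423 and W29 share the same large-scale chromosome organisation apart from one reciprocal translocation, with both YB-423 homologues carrying the arrangement that differs from W29. I would report the breakpoint coordinates and show reads from each haplotype crossing both junctions into unique sequence, which needs no new data. The comparison does not say in which lineage the exchange occurred, since W29 is a reference and not necessarily the ancestral form; that would take further strains or an outgroup. Nor does collinearity imply sequence identity, as the strains can still differ by many substitutions, small indels and transposon insertions.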